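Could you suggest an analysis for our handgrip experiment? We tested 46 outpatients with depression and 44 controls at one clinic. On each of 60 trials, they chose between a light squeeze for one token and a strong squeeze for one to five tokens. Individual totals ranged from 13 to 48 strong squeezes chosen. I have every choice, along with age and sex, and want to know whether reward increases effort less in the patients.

Your totals run from 13 to 48 out of 60, so everyone used both options. That settles the main concern with this design.

Trouble arises when some participants choose hard on every trial, even for no extra pay. They can be about three times as common among patients, which inflates apparent willingness at low reward and can conceal a high-reward deficit in the others. You would then count them by group and report the comparison with and without them. Findings vary between labs, so check each new sample. Yours has nobody to flag, and the usual analysis applies.

1. Plot each person's proportion of strong squeezes against reward.
2. Fit one mixed logistic regression to all 90 participants, with group, reward, their interaction, age and sex, plus participant intercepts and reward slopes.
3. Report the group contrast and confidence interval at each reward and for the highest-minus-lowest difference.

A shallower rise among patients can be read in the ordinary way, as a weaker effect of reward on their choices.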